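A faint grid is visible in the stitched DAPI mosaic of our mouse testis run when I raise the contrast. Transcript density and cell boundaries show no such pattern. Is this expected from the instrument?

Yes, a faint grid in a stitched DAPI mosaic is expected. Each field of view is illuminated and collected slightly less efficiently at its edges than at its centre, and overlapping strips can bleach a little, so raising the contrast reveals the tiling. With no matching pattern in transcript density or cell boundaries, you can go ahead with your analysis.

It only needs attention for two uses:

- For figures, set the display range for the nuclei rather than the background. If the grid still distracts, apply a flat-field correction to a copy, for example with BaSiC on the individual tiles, and mention it in the methods.
- For measuring DAPI intensity, such as to help distinguish germ cell stages, correct the shading first so that position within a tile doesn't bias the values.

In future runs, the signs worth following up are doubled nuclei at the seams, whole tiles out of focus, or transcript counts that dip along the same grid.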